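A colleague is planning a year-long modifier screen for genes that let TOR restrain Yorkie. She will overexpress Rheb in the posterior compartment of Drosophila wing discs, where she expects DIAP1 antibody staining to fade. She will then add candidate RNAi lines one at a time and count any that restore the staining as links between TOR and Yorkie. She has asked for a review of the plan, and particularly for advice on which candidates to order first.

What stands out is that the screen pairs Rheb overexpression with DIAP1 protein as its only measure of Yorkie. Abnormally high TOR strongly lowers DIAP1 in wing discs, so she should get her faded compartment. Yet Yorkie transcriptional reporters show no detectable change in that condition. TOR likely bypasses Yorkie and lowers DIAP1 after transcription, in which case she could spend a year collecting regulators of DIAP1 protein and calling them regulators of Yorkie. Confirming hits with a bantam sensor would not protect her, because high TOR lowers bantam activity too.

The choice of candidates should therefore follow from a direct measurement of Yorkie output.

1. She should cross fj-lacZ and the diap1 enhancer reporter 2B2C-lacZ separately into her posterior driver stock.
2. For each reporter, she should raise driver-only, Rheb and Yorkie RNAi larvae side by side at one temperature.
3. She should stain DIAP1 and beta-galactosidase in the same discs and compare posterior with anterior signal, relative to the driver-only control. The matching matters because the known contrast between protein and reporters comes from different drivers or mutant setups. Differences in strength or timing could contribute to it, and long-lived lacZ could mask a modest decline.
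4. She should set aside any reporter that does not fall with Yorkie RNAi, since it is uninformative. If the others fall with Rheb, that points to reduced Yorkie output and supports her premise. If they fall only with the RNAi, she has no reason to blame Yorkie for the missing DIAP1.

Should she want evidence on binding, chromatin immunoprecipitation is a workable addition. It takes 150–200 discs per genotype, with IgG, unrelated-locus and Yorkie-knockdown controls, and normally gives two- to threefold enrichment at diap1. It does not measure transcription.

My recommendation is to hold the order for Hippo-pathway candidates and to treat this as a screen for DIAP1 regulators unless the validated reporters fall with Rheb.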